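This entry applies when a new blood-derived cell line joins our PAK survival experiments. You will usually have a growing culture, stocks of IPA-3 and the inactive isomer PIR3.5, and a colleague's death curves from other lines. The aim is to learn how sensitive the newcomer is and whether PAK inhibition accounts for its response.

Simply subtracting PIR3.5 death can grossly overstate background, because this isomer sometimes kills far more than IPA-3.

1. Test both against vehicle at 5, 10 and 20 μM under your intended conditions, since validation is line-specific.
2. If PIR3.5 kills substantially, record it and use another PAK inhibitor plus depletion, because its failure leaves IPA-3's mechanism unresolved.
3. Standardize seeding, since sparser cells can accumulate more IPA-3.
4. Measure unstained cells by cytometry after one hour (405 nm excitation, 450 nm emission), because accumulation also varies between lines. Compare (treated mean − untreated mean) / diameter³.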